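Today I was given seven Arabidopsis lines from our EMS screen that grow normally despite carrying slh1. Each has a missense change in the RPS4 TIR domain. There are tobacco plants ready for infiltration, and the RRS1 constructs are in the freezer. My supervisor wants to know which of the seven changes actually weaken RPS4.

Above all, I must test each change in the TIR fragment expressed alone, as well as in the whole receptor. An overexpressed pair can make a damaged allele look healthy, and trying more effectors is unlikely to fix that.

That means fourteen constructs. The fragments, residues 1–250 fused to GFP, will share leaves with wild-type fragment and GFP controls, and I will score them around day three. The whole receptors get two separate treatments, RRS1-SLH1 and RRS1 with AvrRps4. I need blots of both formats before the patches collapse.

If the protein accumulates normally and death is reproducibly weaker in either format, I will write "impaired." A lesion from the whole receptor does not cancel a failed fragment. I will write "possible passenger" only when both formats work.

Little is known about how often the fragment rejects harmless changes, so a neutral variant would be a useful control. Split results and possible passengers will go on to crosses with rrs1 and rrs1 rps4 knockouts.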